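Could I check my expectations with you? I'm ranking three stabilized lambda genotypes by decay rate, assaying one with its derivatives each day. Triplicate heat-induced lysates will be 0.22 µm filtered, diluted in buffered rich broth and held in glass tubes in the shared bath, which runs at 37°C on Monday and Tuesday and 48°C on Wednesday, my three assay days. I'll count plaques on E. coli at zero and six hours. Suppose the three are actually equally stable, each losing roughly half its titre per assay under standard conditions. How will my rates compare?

Halving in six hours corresponds to about 0.12 per hour, so my first thought is three matching rates. But what does this assay rely on? Plaque counting was worked out on robust phage that barely decay during handling, and comparing survival across days assumes that each day imposes the same stress. Ordinary lambda with enough magnesium might tolerate either bath setting fairly well. These particles already lose half their titre in six hours, presumably at 37°C, so I can't assume they have that margin.

That makes me worry about Wednesday, when one genotype and all its derivatives will sit 11°C hotter than the others. Even a mild two- to threefold increase per ten degrees would give a rate of roughly 0.25 to 0.4 per hour, leaving about 10 to 20% of the titre. If inactivation involves protein unfolding, the increase could be much steeper. All three replicates would share that shift, so their agreement would make it look convincing.

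Could ordinary daily differences in lysates or plating matter as much? I doubt it. Dividing by the time-zero count cancels starting titre, filtration losses and any plating efficiency shared by both time points. A 20% error in the survival ratio would move the rate by roughly 0.03 per hour, enough to shuffle a tie but well below the likely temperature effect.

So I expect Monday's and Tuesday's genotypes to come out near 0.12 per hour, and Wednesday's to decay at least roughly twice as fast, possibly far faster, making it look falsely least stable. I would use a separate incubator verified at 37°C or move Wednesday's assay, ideally running all three genotypes together each day. A shared reference phage would reveal the shift but could not reliably correct it, because genotypes can differ in their temperature dependence.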